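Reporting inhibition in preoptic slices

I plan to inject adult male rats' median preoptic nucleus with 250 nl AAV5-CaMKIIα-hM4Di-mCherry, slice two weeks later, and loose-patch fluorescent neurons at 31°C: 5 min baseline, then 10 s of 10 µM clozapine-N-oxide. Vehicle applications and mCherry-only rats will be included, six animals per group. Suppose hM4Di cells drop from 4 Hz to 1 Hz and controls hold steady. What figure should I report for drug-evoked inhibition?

Let's start with what we are dividing by. Each neuron is compared with its own baseline, so its intrinsic firing rate, position and viral load are the same on both sides of the ratio. Loose-patch recording counts spikes without dialysing the cell. What differs between the two periods, besides receptor activation, is elapsed time, the act of applying solution and anything else the drug does.

Could drift or the application explain the fall? Preoptic neurons can be temperature sensitive, so a slightly cooler solution or a mechanical disturbance could change their firing. We would need that to remove a sizeable part of 3 Hz. Vehicle delivered the same way shares those disturbances, and it leaves firing steady. We are therefore not relying on two large errors cancelling, because the measured artefact is close to zero.

Next, 10 µM clozapine-N-oxide could act on native receptors, directly or through traces of clozapine. The mCherry-only rats test this in the same promoter-defined population, with the same surgery and drug exposure, and they also hold steady. A slice offers little opportunity for the systemic conversion to clozapine that complicates dosing in live animals.

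One difference those rats do not match is hM4Di expression itself, which might lower resting firing. We can see that by comparing baselines, but it is already included in our 4 Hz denominator, so it would not invalidate the change evoked by adding the drug.

So we report (4 − 1)/4, a 75% inhibition of firing, or a fall of 3 Hz, in recorded hM4Di-mCherry neurons, with no control correction needed. We give the response window and state the conditions as 10 µM for 10 s in slices at 31°C, with the flat control results alongside.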